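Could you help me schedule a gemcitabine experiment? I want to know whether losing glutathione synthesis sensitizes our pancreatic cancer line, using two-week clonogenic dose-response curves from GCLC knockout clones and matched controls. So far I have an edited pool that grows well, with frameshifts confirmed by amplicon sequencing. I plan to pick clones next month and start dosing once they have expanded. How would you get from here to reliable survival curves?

Your curves depend on untreated knockouts forming colonies, so settle the medium first. Once separated from their wild-type neighbors, these cells mostly undergo apoptosis. A ferroptosis inhibitor is therefore unlikely to preserve them, and glutathione ethyl ester is no assured way of putting glutathione back.

1. Clone and expand in 3 mM reduced glutathione, made fresh at 0.92 mg/mL, together with 100 µM β-mercaptoethanol. Glutathione on its own passes a four-day growth test but would leave your assay dishes nearly empty.
2. Save the slow colonies, and validate them by sequence and blot.
3. Because experience varies among labs, run a 96-hour withdrawal with viability and BODIPY C11 readouts and a ferroptosis-positive control. Anticipate partial protection from 20 µM Q-VD-OPh and none from 10 µM vitamin E. Add ferroptosis protection if peroxides climb and vitamin E works.
4. Give every gemcitabine dish both supplements, including the controls, and report sensitivity as measured in that medium.
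5. Normalize each clone to its own untreated plating efficiency, since knockouts clone less well even when supported.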